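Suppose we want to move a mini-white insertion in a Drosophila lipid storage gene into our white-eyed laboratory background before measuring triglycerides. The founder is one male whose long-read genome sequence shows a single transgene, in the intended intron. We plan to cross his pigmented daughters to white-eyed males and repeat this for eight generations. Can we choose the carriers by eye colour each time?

Start from what makes the colour. Mini-white supplies pigment from wherever it sits, so a pigmented fly has inherited at least one insertion. If a stock holds two, recombination can separate them, and choosing the reddest flies can lose the intended allele. An unverified stock therefore needs each shade kept apart and tested by junction PCR.

Here the founder has one insertion, at the right site, and the recipient contributes none. It follows that every pigmented descendant carries the intended allele. Choose carriers by eye colour for all eight generations.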